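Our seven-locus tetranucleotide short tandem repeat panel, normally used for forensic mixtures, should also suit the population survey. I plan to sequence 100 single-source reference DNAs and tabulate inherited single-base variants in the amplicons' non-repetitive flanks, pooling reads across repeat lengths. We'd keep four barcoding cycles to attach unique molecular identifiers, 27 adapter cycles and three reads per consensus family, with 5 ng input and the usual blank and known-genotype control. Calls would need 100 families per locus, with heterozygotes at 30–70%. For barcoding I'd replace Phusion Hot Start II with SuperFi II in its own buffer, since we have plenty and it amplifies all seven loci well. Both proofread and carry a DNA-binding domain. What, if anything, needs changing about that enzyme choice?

The enzyme swap matters only if it can create a false flanking variant, hide a real one or leave too few families for a call.

Repeat slippage is the first candidate. Sharing proofreading and a DNA-binding domain does not guarantee equal stutter, which would matter in forensic mixtures. Here, however, the samples are single-source and reads are pooled across repeat lengths. A molecule that gains or loses a repeat still carries the same flanking bases.

Substitutions come next, because errors made during barcoding can pass into a whole family and survive consensus. Even a pessimistic rate of one error per 10,000 bases per copying, over four cycles, would affect only about 0.04% of families at a given position. A false heterozygote needs 30%, several hundred times more. Errors in the 27 adapter cycles are unaffected by the swap and are further reduced by consensus.

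Barcoding efficiency could also differ. An input of 5 ng supplies about 1,500 copies of each autosomal locus, so 100 families requires recovery of roughly 7%. Good amplification at all seven loci argues against a gross failure in the new buffer, and any shortfall would appear as a missing call. With 100 independent families, a balanced heterozygote has a sampling standard deviation of five percentage points, placing the limits four deviations away. Repeated tagging of some templates narrows that margin somewhat, but is already a feature of the four-cycle protocol.

Allelic bias is the remaining candidate. A 10% per-cycle disadvantage in amplification, compounded over all four cycles, would shift a heterozygote only to about 40:60, and later amplification bias is largely removed by counting families. Dropout from a variant under a primer is possible with either enzyme, so it gives no reason to prefer Phusion. The blank and known-genotype control already check for contamination and systematic miscalling under the new conditions.

None of these effects makes the substitution a threat to the intended calls. Proceed with SuperFi II in its own buffer as planned.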